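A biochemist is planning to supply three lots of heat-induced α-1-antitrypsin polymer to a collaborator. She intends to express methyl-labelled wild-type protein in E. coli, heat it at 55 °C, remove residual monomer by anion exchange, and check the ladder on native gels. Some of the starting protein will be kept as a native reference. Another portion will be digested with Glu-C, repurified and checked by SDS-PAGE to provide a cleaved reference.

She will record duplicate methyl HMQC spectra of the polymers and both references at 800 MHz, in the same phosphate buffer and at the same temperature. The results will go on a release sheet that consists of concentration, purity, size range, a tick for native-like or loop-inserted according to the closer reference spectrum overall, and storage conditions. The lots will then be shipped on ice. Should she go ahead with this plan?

The main technical risk is that large polymers tumble too slowly to give useful spectra, leaving the shorter chains to dominate the signal. Some such bias is likely, but labelled methyl groups at 800 MHz are well suited to large assemblies, and short and long chains from one preparation probably share the same subunit fold. Loop insertion also shifts many resonances, so an overall comparison should survive the loss of weaker peaks.

Residual monomer could mislead more seriously, because its sharp signals would be overrepresented. Native monomer would pull the call towards native-like, while latent monomer could mimic inserted polymer. However, anion exchange followed by native gels already addresses this, and a trace too faint to see is unlikely to reverse the whole pattern. Similarly, incomplete or off-target Glu-C digestion should be apparent on SDS-PAGE, and the matched buffer and temperature remove the obvious sources of spurious shift differences.

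A subtler concern is what resemblance to cleaved protein means. A subunit containing its own loop and one containing a neighbour's could have very similar methyl environments, so the closer reference cannot establish how the chain is linked, or whether heated material reproduces polymers formed in the liver. That would matter if the sheet named a mechanism. It records only native-like or loop-inserted, which the two references can distinguish, and the tick remains valid whichever molecule supplies the loop. Dissociation in transit also seems unlikely, since these polymers are very stable and shipping on ice avoids freezing and thawing.

She should go ahead as planned. The existing checks support the limited claims on the release sheet.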